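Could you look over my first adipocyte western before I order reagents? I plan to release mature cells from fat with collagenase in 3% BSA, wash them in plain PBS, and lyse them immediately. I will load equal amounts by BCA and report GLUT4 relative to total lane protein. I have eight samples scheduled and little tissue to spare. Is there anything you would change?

Take BSA out of the digest and every later buffer. Even three additional washes can leave enough to matter in such protein-poor cells. The residue counts toward total protein, lowering your GLUT4 ratio, and can attract antibody at 60–65 kDa, just above the real band at about 54 kDa.

Since you lyse immediately, simply digest without albumin and wash three times. Yield does not appear to suffer, though this is barely tested. Halve your largest sample, prepare it with and without BSA, and compare recovery and anti-BSA blots.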